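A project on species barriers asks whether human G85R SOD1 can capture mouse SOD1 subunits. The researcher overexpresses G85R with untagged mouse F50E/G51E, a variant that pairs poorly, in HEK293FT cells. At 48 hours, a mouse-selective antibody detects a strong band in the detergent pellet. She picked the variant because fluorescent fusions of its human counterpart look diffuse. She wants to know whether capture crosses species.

**1. What would a quick "yes" get wrong?**

It would assume that the mouse protein needed G85R to become insoluble. Untagged mouse and human F50E/G51E both pellet unaided in this system, to about the same degree as the aggressive mutant A4V. The band is expected with or without capture.

**2. Why is the diffuse human fusion no reassurance?**

Microscopy reports inclusions, which are a different property from detergent insolubility. The images do not even certify the untagged human monomer for pelleting. Mouse monomer fusions also form their own inclusions, so switching to imaging would bring another background problem.

**3. What should she measure next?**

She should express the untagged mouse monomer alone, holding cells, expression level, timing and detergent constant, and calculate pellet signal over supernatant signal beside wild-type and A4V standards. Only a value near wild type justifies her readout. If it is high, she should compare ratios with and without G85R at 24 and 48 hours, without treating the background as fixed. A change would demonstrate influence but leave shared aggregates unproven.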